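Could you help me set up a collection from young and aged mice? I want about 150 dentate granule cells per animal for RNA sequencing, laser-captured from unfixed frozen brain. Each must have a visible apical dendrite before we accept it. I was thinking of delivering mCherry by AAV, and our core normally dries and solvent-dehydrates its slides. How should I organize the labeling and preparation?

Soluble mCherry and GFP disappear from fresh-frozen mouse brain sections that are air-dried and run through ethanol and xylene, while eNpHR3.0-YFP and ChR2-YFP still show granule cell bodies and dendrites. Your most important decision is therefore the construct.

Order one of those two direct fusions. Attachment to the transmembrane protein is what preserves the signal, so avoid vectors that express the opsin and fluorophore separately. Adjust the dose to label around 10% of granule cells, which lets you tell their dendrites apart. Give both ages the same construct, and don't treat the profiles as those of untouched neurons, since these proteins are functional pumps or channels.

Had you needed only somata, I would have suggested first piloting your existing reporter with fresh embedding and sections held frozen until rapid dehydration. With careful optimization, that can work for tdTomato and, less crisply, EGFP.

For your dendrite criterion, go with the fusion. Mount 10–12 µm sections on glass and air-dry for five minutes. Dip them in 75%, 95% and 100% ethanol for 30 seconds apiece, follow with a minute of xylene, and capture straight away.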